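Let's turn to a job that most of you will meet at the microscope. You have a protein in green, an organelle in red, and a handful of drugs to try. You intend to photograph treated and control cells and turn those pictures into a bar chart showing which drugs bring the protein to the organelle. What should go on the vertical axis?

Most people choose overlap, which ignores anything parked just outside the organelle. Overexpressed RalA parks beside mitochondria in CCCP-treated human cells, and bench experience says overlap misses it. Look for that possibility with your own protein. Under every drug, open the images, draw a line across the organelle, and plot green and red along it. Where the peaks line up, put overlap on your axis. Where they sit side by side, plot proximity, meaning how much the two thresholded colours share small sliding windows, and score that drug's vehicle control the same way.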